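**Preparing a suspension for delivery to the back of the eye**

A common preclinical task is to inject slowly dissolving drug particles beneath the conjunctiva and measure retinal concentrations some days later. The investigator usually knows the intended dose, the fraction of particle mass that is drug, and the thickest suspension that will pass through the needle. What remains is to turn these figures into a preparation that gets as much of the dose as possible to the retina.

Begin with the smallest volume that can be injected reproducibly:

Minimum volume = dose/(drug loading fraction × maximum injectable solids concentration).

Thus, 240 µg at 40% loading and 75 mg/mL solids requires 8 µL. At 10% loading, it requires 32 µL. Verify the dose leaving the needle, inject posteriorly, and note any backflow.

Generous dilution seems attractive because it increases contact with the sclera. However, absorption competes with removal by conjunctival blood and lymph, and spreading may favor removal. Large blebs may also leak. When volumes differ 20- to 100-fold at a fixed dose, provisionally expect the smaller to give roughly 3- to 20-fold higher tissue levels after about a week.

This expectation rests on sparse evidence, and the explanation remains a hypothesis. Confirm it for a new formulation by giving equal masses of drug and excipients in different amounts of saline and measuring retinal concentrations. Do not assume that it extends to solutions, early peaks, polymer-controlled release or other routes.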